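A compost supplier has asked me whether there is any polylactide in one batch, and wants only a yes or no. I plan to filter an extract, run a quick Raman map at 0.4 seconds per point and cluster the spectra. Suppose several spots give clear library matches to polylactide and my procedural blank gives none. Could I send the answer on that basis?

Yes, you could. Quick clustered maps miss polylactide particles and understate their area, though labs differ in what they find. If you needed numbers or sizes, you would check a few fields against an optical image, with a 20-second spectrum from each particle. Your supplier, however, asks only whether the polymer is there. Overlooked particles and shrunken outlines cannot undo a clear identification, and you are claiming no count or size. Run the map as planned, and if you get those matches with a clean blank, report polylactide as present.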